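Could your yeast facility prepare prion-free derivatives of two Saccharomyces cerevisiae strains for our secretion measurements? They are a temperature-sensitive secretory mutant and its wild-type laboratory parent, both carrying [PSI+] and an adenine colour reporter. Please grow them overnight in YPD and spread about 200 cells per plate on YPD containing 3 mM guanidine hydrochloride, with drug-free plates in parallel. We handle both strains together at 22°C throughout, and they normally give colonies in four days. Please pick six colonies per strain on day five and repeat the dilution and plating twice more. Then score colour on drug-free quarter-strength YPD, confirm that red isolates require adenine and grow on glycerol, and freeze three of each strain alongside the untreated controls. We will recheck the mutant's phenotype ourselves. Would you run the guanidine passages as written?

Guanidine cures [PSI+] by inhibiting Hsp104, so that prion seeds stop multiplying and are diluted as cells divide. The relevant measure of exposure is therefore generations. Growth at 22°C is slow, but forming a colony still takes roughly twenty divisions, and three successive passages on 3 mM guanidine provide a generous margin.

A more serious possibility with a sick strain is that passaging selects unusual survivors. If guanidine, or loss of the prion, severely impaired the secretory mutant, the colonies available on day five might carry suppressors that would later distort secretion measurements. Severe inhibition is in fact a risk for both strains here. This rests on limited experimental evidence, and the curing mechanism gives no warning of it: at about 22°C, 3 mM can slow or abolish colony formation even by wild-type yeast that tolerate it well at 30°C. Diluted cells are particularly affected. Neither the cause nor the temperature threshold is established. The requested plates could thus yield no colonies, or a few unrepresentative survivors, and the drug-free plates would reveal the failure without supplying a workable dose.

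The facility should first plate both strains at 22°C, at about 200 cells per plate, on 0, 0.5, 1, 2 and 3 mM guanidine. It should choose the highest dose giving pickable colonies in numbers close to the untreated count, which also limits the chance of selecting suppressors. That dose must then be shown to produce red colonies on drug-free medium, because weaker inhibition may leave the prion in place. If growth and curing cannot be combined, transient dominant-negative Hsp104 expression avoids the drug altogether.

The three isolates and the planned phenotype recheck still guard against an odd clone, but the passages should not begin until the pilot has been read.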